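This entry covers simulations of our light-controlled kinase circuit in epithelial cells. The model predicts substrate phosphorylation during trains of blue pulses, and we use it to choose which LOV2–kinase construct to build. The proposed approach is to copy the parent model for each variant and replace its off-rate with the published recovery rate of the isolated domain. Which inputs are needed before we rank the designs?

1. Build several candidates before ranking them. Changing only the off-rate assumes an unchanged baseline, yet fast and slow mutations alike often give the LOV2–Cre fusion LiCre pronounced dark activity in yeast. Experience varies among labs, so check our kinase.

2. Measure phosphorylation beside the parent, with and without pulses, matching growth time and temperature. Record dark activity separately. Exclude leaky or unresponsive variants, since no off-rate will make them behave as modelled.

3. Test the rest and the parent at 10- and 60-second periods, lit for 10–50% of each. This helps separate speed from strength, as a faster variant should lag in sparse light and catch up with more.

4. Fit deactivation and maximum reaction rates separately for every construct, parent included. Published recovery comes from a different assay: T418S speeds isolated LOV2 more than tenfold, but inferred LiCre shutoff only about twofold at most.

5. Rank designs using the fitted rates and measured baselines. If no variant meets the specification, simulate new light schedules for the parent.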